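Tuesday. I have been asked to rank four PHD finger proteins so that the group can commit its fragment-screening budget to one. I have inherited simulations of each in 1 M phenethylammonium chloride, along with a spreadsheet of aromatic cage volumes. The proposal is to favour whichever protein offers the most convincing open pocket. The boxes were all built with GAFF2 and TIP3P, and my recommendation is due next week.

I could just sort the spreadsheet, but a cage might look shut because the probes were stuck to each other. Being cations won't necessarily prevent π-stacking at this ionic strength, and I could end up rejecting a good target.

So I need cluster sizes and ring-centre g(r) for every box first. If I find durable stacks and a tall peak between 3.5 and 6 Å, I'll rebuild with a zero-charge dummy anchored in the middle of the phenyl ring. Between dummies I want Lennard-Jones Rmin = 12 Å and ε = 0.0001 kcal/mol, entered in Amber as Rmin/2 = 6 Å. I must cancel all the dummy's cross terms with changeLJPair, or the cages themselves will repel it.

Those numbers were meant for isoindoline, so I'll trust them only once the peak is gone and g(r) flattens around one.

Then I'll run ten 20 ns replicas per protein, keeping the last 10 ns, plus separate pyrimidine runs. My ranking will rest on open side-chain clusters, however small, checked by docking known ligands wherever we have them.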